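An outcome that needs little of some activity can look normal when most of that activity is gone. In prostate cancer cells given an androgen receptor blocker, knocking down the receptor delays the clustering of RNA and protein under mild stress. Harsh stress hides the delay, probably by making the receptor's help unnecessary.

Exercise.

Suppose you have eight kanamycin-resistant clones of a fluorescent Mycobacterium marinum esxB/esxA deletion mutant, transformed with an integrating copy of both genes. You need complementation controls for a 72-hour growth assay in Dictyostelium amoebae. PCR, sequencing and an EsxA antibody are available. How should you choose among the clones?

Solution. Growth lies far downstream of protein production, and such outcomes can level off while supply is still low. Like clustering under harsh stress, it may conceal a large shortfall, so ranking clones by protein could eliminate useful ones.

In fact, a complement with no detectable EsxA can grow roughly like wild type, probably because growth needs less than a blot detects. The evidence is thin, so test each chosen clone. Require correct integration, an unmutated insert, a deleted native locus and normal broth growth. Pick two or three before infecting, whatever their bands, and run them beside wild type and mutant in at least three independent experiments. Accept growth that reproducibly exceeds the mutant's and approaches wild type's.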